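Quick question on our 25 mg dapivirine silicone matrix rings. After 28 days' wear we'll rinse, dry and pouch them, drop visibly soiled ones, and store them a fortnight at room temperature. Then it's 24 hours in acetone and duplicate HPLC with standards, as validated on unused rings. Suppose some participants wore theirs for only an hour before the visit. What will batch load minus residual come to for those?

My first thought is that it should come to about zero. These rings release only around 4 mg of their 25 mg over a full 28 days. Release is fastest at the start, but even scaling by the square root of time, one hour out of 672 gives roughly 0.15 mg, and uptake into a small volume of vaginal fluid probably makes it less. Ring-to-ring variation and assay error of a percent or two already amount to roughly 0.25–0.5 mg.

What could undo that? You validated on unused rings, so I wonder whether leftover blood or vaginal fluid could lower recovery and pass for release. To make an hour look like a month, it would have to destroy or hold back about 4 mg, a sixth of the load. But the drug is chemically stable and nearly all of it sits inside the silicone, where a surface film can't reach it. After rinsing, drying and discarding soiled rings, there will be only traces, with little water to support any reaction over a fortnight. Acetone swells the silicone, dissolves dapivirine well and denatures any protein that might bind it. I can't see a route to losing milligrams.

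So the first reading holds. Expect residuals near the batch load and differences of zero give or take about half a milligram, with some slightly negative. Those rings will look unused, and clearly unlike rings worn all month.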